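In whole-mount immunostaining, a fluorophore-conjugated secondary can label a protein at its destination yet miss a pool elsewhere in the cell. In larval zebrafish ear hair cells, it shows the transmembrane protein Cdh23 in hair bundles but not cell bodies, in both wild type and myosin (myo7aa) mutants. Amplified detection reveals a wild-type cell-body pool whose staining is drastically reduced in the mutants. The usual stain therefore hides that phenotype, while the labelled bundles suggest that it worked.

The cell-body pool lies below the unamplified stain's detection limit. Why mutants lose this staining yet keep some in bundles is unsettled. Slower transport might still deliver some protein, or less protein might be made or survive.

Choose detection for the faintest compartment that matters. For cell-body Cdh23, use a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide together. This adds steps but reveals the pool with half as much primary. These conditions work:

1. Fix for 48 hours in PBS with 4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2. Wash, permeabilize for 9 hours in PBS with 5% Tween-20, and refix for 20 minutes.
2. Block for at least 2 hours in PBST (PBS, 0.01% Tween-20) with 10% goat serum and 10% BSA.
3. Incubate overnight at 4°C in primary (1:500). Wash five times for 30 minutes in PBST, refix for 20 minutes, rinse and reblock.
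4. Incubate overnight at 4°C in biotinylated secondary (1:250), then wash likewise.
5. Premix Vectastain Elite reagents A and B, each 1:100 in block, for 20 minutes. Apply for 25 minutes, then wash at least four times for 5 minutes.
6. Develop for 20 minutes in tyramide, 1:50 in prewarmed amplification buffer. Stop with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, then wash.

Develop all genotypes identically and score compartments separately. Don't read amplified intensity as a fold change in protein.

Amplification isn't always needed: conjugated secondaries detect bundle Cdh23 and a transfected, tagged Cdh23 fragment in cultured cells. Whether they miss pools of other proteins, in mouse tissue or after lighter fixation isn't established.

For any new target, therefore, stain wild type by both methods with the same primary, including target-deficient and no-primary controls. If signal persists in the controls, resolve specificity first. If a compartment is blank by both methods, conclude nothing about loss there. If both show the same pools, keep the conjugated secondary. If a pool appears only with amplification and drops in the controls, use amplification to compare genotypes there.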